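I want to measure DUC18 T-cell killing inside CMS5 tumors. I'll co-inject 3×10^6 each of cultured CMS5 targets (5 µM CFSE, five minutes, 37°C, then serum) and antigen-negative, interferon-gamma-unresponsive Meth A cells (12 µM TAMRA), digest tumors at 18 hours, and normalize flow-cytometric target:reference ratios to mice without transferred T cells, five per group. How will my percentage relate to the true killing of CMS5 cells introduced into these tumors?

I'll first check whether the labels last. Eighteen hours allows about one division at most, so CFSE might halve, whereas this staining should start roughly a hundredfold or more above background. Labeled targets should remain distinguishable. Recovering even 1% of three million cells gives 30,000 per population, and shared injection or digestion losses cancel in the ratio.

Next I'll set killing against growth. Interferon-gamma could slow CMS5 division in treated tumors while sparing Meth A, which would look like killing. With a roughly 24-hour doubling time, immediate complete arrest against freely growing controls could mimic about 40% killing. That is an extreme, though, because freshly injected cells tend to lag and cytokine arrest takes hours to develop. A 10–20% growth difference seems a more reasonable upper range, turning a true 50% into roughly 55–58%. That matters mainly if killing is weak. Meanwhile, the reference's unresponsiveness helps keep the denominator stable.

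Could dead targets still be counted? Killing and breakdown take minutes to hours, so most victims should be gone by harvest. Recently killed cells could lower my estimate slightly, and a viability gate excludes most of them.

I expect the percentage, calculated as 100 × (1 − treated ratio/control ratio), to approximate the true T-cell-dependent killing of the introduced CMS5, perhaps running several points high. Resident tumor cells compete for T cells, but that changes how many introduced cells actually die, which the assay then reports. The number applies to those injected targets over 18 hours.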